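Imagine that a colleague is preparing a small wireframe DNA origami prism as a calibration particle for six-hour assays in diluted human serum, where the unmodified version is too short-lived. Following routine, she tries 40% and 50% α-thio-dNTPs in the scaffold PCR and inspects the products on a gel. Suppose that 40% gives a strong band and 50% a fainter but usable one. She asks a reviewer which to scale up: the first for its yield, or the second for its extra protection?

Neither is ready for scale-up. Her gel establishes that scaffold was made and leaves open whether it folds or lasts. Both options lie in the range, 35% and upward, where small wireframe origami can fold less efficiently than at 20%. Such particles can also survive less well in diluted mouse serum, so the supposed extra protection is doubtful. In human serum that is a risk to test, and the best level may be different.

The attempt should be repeated as follows.

First, she should prepare scaffolds with 0%, 20% and 35% of every dNTP replaced by its analogue. Suitable asymmetric PCR conditions are 200 µM total nucleotides, 2 mM MgSO₄, 1 µM forward and 20 nM reverse primer, and 1.25 U AccuStart Taq HiFi in 50 µL. Her 40% product can be carried along as an additional sample.

Second, she should gel-purify the strands and anneal matched amounts overnight with ten times as much of each staple, in TAE containing 12 mM MgCl₂. A gel of the folded products, ideally supported by atomic force microscopy, will show which assemble cleanly.

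Third, she should keep replicate aliquots for six hours at assay temperature, both in her human serum dilution and in an equivalent nuclease-free buffer. Dividing each final intact band by its starting intensity gives survival. The unmodified sample shows how much she has gained, and the buffer reveals particles that come apart without digestion.

She should not assume a particular gain. The approximate doubling that 20% can provide is known for a bipyramid after ten hours in mouse serum, and even there close to half may be lost.

Should 20% misfold or prove unstable in buffer, the next things to try are about 15% or altered magnesium and annealing. Should all levels be too short-lived, she can test crosslinking, a coating or protected staples. The recommendation is to proceed with 20% once it passes these checks, choosing more only if those particles are both well folded and longer-lived.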